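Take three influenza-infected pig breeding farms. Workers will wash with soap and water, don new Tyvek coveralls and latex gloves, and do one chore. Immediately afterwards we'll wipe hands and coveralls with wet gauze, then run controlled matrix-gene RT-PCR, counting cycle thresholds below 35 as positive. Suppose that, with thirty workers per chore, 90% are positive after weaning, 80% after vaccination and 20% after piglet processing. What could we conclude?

Matrix-gene RT-PCR detects influenza A RNA, whether or not the virus is still infectious, and a wipe collects whatever has reached the surface since it was last clean. We might wonder whether workers carried RNA before starting. However, they have just washed and put on new gloves and coveralls, leaving little opportunity for that. Any residual background would also be shared across chores, so it could account for roughly the 20% seen after processing at most, and could not explain the much higher rates.

We can therefore conclude that weaning and vaccination contaminate workers far more often than piglet processing on these farms. The gap between 27 or 24 positives and 6, each out of thirty, is well beyond chance, whereas weaning and vaccination cannot be ranked against each other. This fits with handling older piglets, which are more likely to be shedding than newborns. We have not measured infectivity or transmission, but these two chores are where we should prioritise handwashing and changing gloves and coveralls.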